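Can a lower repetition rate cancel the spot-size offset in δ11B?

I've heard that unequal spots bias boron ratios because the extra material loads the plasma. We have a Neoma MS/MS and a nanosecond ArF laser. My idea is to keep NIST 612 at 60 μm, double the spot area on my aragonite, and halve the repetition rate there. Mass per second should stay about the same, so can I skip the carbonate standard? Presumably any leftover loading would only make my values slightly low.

Keep the standard, and don't count on erring low. With a Neoma MS/MS and a nanosecond laser, widening the carbonate beam beyond the glass beam pushes δ11B up. The fall you have in mind is what a plasma-loading model predicts and what Neptunes show.

Your shortcut also depends on a cause that isn't settled. Loading might act differently on this instrument, but wider beams might instead make coarser aerosol, which slower firing wouldn't necessarily cure. Besides, halving the rate gives back roughly the signal you gained.

What does avoid the rise is using the same beam size, within 10 μm, together with the same laser settings. Try 80 μm on both, at about 4.5 J/cm² and 12 Hz.

To see how your own unit behaves, hold the glass at 60 μm and interleave triplicates of a homogeneous, boron-rich carbonate standard at about 42, 60 and 85 μm. Those give half, equal and double the area. Judge each mean against the accepted δ11B. For the aragonite itself, use the glass's spot size and repetition rate.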